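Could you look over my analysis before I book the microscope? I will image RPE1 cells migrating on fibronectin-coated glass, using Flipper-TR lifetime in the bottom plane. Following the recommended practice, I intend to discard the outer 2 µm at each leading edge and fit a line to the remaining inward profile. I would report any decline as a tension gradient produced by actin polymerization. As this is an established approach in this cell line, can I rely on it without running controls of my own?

A quick fit to leading edges alone would present a lifetime slope as polymerization-driven tension without having shown either the actin dependence or the link to tension.

Your exclusion is sound. RPE1 cells on glass have a high-lifetime rim 1–2 µm wide even where they retract, so a peak at the outline does not demonstrate protrusive tension. You can also expect their protruding edges to show a roughly linear decline over about 10 µm. That decline probably depends on polymerization, but this is an inference from micropatterned HeLa, where blocking polymerization flattens the longer gradients over non-adhesive areas and leaves the rim. Since actin dependence is your claim, test it in your own dishes.

1. Acquire a frame every 10 min. More intensive imaging risks phototoxic actin arrest, which would stop the process you want to measure.
2. Track the outline and label segments moving faster than 0.2 µm/min as protruding or retracting, according to direction.
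3. Extract profiles at least 10 µm deep from both classes. The retracting edges are already in your images and cost no extra microscope time.
4. Finish each session with 1 µM latrunculin A for 30 min, then profile the cells that remain spread.
5. Measure the rim width in those cells, or keep your 2 µm cutoff, and fit all three groups over the same range beyond it. State that any real signal in the excluded strip is lost.
6. Compare the profiles. A narrow peak present at both edge types and after treatment is not evidence of protrusive tension. A longer protruding-edge slope that vanishes with treatment depends on actin.

Report slopes in ns/µm unless you have calibrated lifetime against tension, because lipid composition can reverse that relationship in model bilayers.

Keep your planned fit, add the retracting edges and the latrunculin step, and call the gradient actin-dependent if the drug removes it.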